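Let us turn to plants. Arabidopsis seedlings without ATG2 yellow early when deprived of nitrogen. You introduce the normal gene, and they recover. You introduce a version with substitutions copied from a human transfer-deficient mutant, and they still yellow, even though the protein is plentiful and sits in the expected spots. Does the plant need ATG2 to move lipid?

Most people would first run a bulk lipid transfer assay. But ATG2 also tethers membranes, and poor tethering alone lowers transfer. Even those normal spots may reflect attachment to just one membrane. Some human mutants reportedly tether badly, although the evidence is slight and may not apply to plants.

So purify both versions and measure how well they pull fluorescent liposomes onto membrane-coated beads. Titrate below saturation, and include a sample without protein. If tethering holds while transfer fails, you have support for transfer. Otherwise, your yellow seedlings leave both explanations open.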